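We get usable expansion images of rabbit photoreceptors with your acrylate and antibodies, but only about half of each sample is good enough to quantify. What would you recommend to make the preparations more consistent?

I'd try expanding cryosections and check your fixation. With good regions in every sample, your reagents are probably fine, and the likeliest problems are outer segments being bent or torn during handling, or fixed too briefly.

Fix the eyecup promptly. A 15 minute fix can leave outer segments broken and swollen even when cilia look normal, so try 4% paraformaldehyde for 3 hours, then 2% for 24 hours. This protects them in dog retina and still allows fourfold expansion, but needs checking in rabbit. Leave the retina on the pigment epithelium and choroid for support, and sample a fixed distance below the medullary rays. Cryoprotect through 15% and 30% sucrose, freeze in OCT, and cut 20 µm sections along the photoreceptor axis. Wash out the OCT, anchor and gel as usual, and denature for 90 minutes at 95°C.

To check the cause first, scan an existing gel at low magnification. Patches of flattened or missing outer segments indicate handling damage, while uneven swelling on an opsin stain suggests underfixation. Good edges around a distorted center suggest poor monomer penetration or incomplete denaturation, so soak for an hour on ice without initiators and check the denaturation temperature. Normal shapes with staining that fades with depth indicate poor antibody access, which calls for thinner slices and overnight incubation. Intact cells that leave the focal plane are simply tilted, and you can measure them in 3D.

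Compare both methods and fixation times on pieces of one eye, checking shape, expansion and signal, and keep a section unexpanded to reveal damage that precedes gelation. If freezing harms the structure, use 100 µm vibratome slices of agarose-embedded tissue instead.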